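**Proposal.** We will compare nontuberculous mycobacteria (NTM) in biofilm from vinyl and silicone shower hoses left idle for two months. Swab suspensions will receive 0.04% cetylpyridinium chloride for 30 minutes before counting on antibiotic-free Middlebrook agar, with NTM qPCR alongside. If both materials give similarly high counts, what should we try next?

**Review.** Every colony is being assigned to one group, and such totals run high when anything else contributes. X-ray estimates of metal bound to peptide clumps can be inflated this way, probably by accumulated salt. Here, bacteria surviving decontamination could swell both counts and conceal a real difference.

With this method, high-background tap water can yield under 10% NTM among isolates, versus 75% or more for cleaner water. For biofilm that is only a suspicion, but test it before adding hoses. High qPCR won't tell you what grew, and heterotrophic counts are the better warning. Plate several dilutions, try antibiotic-containing medium with a recovery check, and identify at least 10% of colonies at random by MALDI-TOF. Then compare the materials using each hose's count multiplied by its own NTM share.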